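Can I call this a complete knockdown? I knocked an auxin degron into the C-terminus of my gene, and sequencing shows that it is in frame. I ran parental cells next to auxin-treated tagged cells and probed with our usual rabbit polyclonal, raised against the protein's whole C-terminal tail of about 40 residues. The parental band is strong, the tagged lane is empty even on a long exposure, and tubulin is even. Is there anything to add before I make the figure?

Best answer: Your degron is attached to the same tail that your serum was raised against, and none of your lanes shows that the serum can detect the fusion. You could get this exact blot with no degradation at all.

A polyclonal against a short peptide may depend on very few epitopes. If binding needs the free terminal carboxyl group, fusion abolishes it, although all 40 residues remain. Boiling in SDS cannot help, because that group is now part of a peptide bond. Total loss of binding does occur, but the evidence is thin on frequency and mechanism, so test your own serum.

1. Get an antibody against a region far from the tail. An anti-degron antibody will also reveal the fusion, but cannot rule out leftover untagged protein.
2. Prepare parental cells, tagged cells without auxin and tagged cells with auxin. The untreated tagged sample is the crucial one you are missing.
3. Run duplicate blots, probing one with the new antibody and one with your serum. Require a band at the native apparent mass plus the tag mass in the untreated tagged lane.
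4. If your serum shows that band, keep using it. If only the new antibody does, use the serum solely to look for native protein. If neither does, you have not confirmed expression.
5. With an antibody that sees the fusion, calculate depletion as 1 − (signal with auxin / signal without auxin), using loading-normalised signals in the linear range. Find your detection limit by diluting untreated tagged lysate, since parental dilutions only test detection of native protein.
6. Inspect smaller bands, because cleavage can free part of the protein from its degron. Fragments that shift relative to parental cells still carry the tagged end.

You can claim knockdown once you have seen the fusion band and then seen it fall.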